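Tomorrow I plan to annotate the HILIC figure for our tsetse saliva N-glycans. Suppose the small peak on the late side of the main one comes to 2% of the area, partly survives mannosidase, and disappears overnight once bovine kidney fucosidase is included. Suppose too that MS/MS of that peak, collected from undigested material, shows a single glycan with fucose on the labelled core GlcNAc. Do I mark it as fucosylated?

I would hold back if disappearance were all I had. Minor glycans in this saliva that end in GlcNAc and lack fucose can also vanish when the two enzymes work together overnight, so such a loss ordinarily calls for a glucosaminidase digest and a mass check. Here, though, the fragments would show fucose in material that never met either enzyme. Nothing that happens in the digest can undo that evidence, and I need no further digest to establish it. I'll mark the peak as fucosylated and include its area.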